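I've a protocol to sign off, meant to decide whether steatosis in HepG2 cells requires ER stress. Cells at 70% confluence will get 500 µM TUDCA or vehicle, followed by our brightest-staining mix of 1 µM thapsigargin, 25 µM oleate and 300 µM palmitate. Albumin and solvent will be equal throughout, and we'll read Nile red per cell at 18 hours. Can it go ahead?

Carrier artefacts don't trouble me, with albumin and solvent matched. However, a recipe chosen for the biggest response is being borrowed to dissect that response. Such recipes can generate plenty of signal without the pathway of interest, leaving its inhibitor only a small share to act on.

Our fatty acids may fill the droplets largely by themselves, and might also overtax the chaperone. I'd then write "independent of ER stress" on the strength of a false negative. In iPSC-derived hepatocytes, TUDCA lowers thapsigargin-enhanced lipid at 0–50 µM palmitate, yet can do nothing visible at 200 µM. For HepG2 that's only a suspicion, so I need to check.

Before signing, I'll add 0, 50, 100 and 200 µM palmitate, leaving oleate unchanged. Every load gets fatty acids alone and with thapsigargin, both with and without TUDCA. I'll judge rescue at the lowest load where thapsigargin clearly raises lipid above its fatty-acid-only partner. If our mix is masking it, rescue should appear there and fade as palmitate rises.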